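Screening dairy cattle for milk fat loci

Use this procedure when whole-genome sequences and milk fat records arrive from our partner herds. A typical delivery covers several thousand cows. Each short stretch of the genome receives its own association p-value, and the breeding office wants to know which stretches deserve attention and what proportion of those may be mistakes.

Linked variants share association signal, so knockoff controls must preserve their correlations.

1. Avoid trusting hidden Markov model knockoffs by default. Under one-stretch-at-a-time testing, even 50-state versions can breach the false discovery target for common as well as rare alleles.
2. Prefer sequential regression, which models correlations directly. Predict each dosage from neighbors beyond its tight cluster and their completed knockoffs, then add permuted residuals.
3. Verify generator and score together, since errors depend on both. Across hundreds of traits simulated on these cows, the mean false fraction, including zeros for empty lists, must meet the target.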